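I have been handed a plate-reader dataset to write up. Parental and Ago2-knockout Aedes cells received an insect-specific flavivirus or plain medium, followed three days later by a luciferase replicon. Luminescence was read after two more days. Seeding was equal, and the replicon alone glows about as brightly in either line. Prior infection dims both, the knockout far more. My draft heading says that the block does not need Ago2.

What else would dim a well? Luciferase comes from working cells, and a usually harmless virus can wreck cells that lack RNA interference. Equal seeding only tells me about day zero. The replicon-only wells never met the first virus, so they cannot reassure me either.

That puts my heading in doubt. The knockout could have lost the normal block entirely and still be dark because it is dying.

I need both lines with the first virus alone, beside mocks, through day five. I will inspect them daily, run MTT, and calculate 100 × infected signal / mock signal within each line. Those percentages go next to log10(replicon-only light / pre-infected light). If both lines stay comparably healthy, I can interpret the comparison. Otherwise, I will centre the work on parental cells and try persistently infected cultures, although the knockout may not survive passaging.

Evidence for this damage comes from very few viruses, so I must check ours. Meanwhile, I will write: "Damage is the leading untested explanation for the stronger suppression, and the role of Ago2 is unresolved."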